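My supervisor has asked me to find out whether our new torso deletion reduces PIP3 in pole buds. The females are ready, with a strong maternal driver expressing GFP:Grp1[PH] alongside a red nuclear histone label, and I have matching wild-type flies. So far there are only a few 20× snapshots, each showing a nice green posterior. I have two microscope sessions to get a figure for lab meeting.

Those snapshots cannot settle it. With this much sensor, the poles can stay green without Torso, and the patch may grow. Perhaps the probe settles for other lipids, although nobody has established that.

I need single buds and a mitotic clock. I will stand embryos on their posterior ends in glue and take 20 µm stacks at 60×, with 1 µm spacing, twice a minute. Every movie must include cycle 10 metaphase and the five minutes before it.

After 3D segmentation, I will take the shell between each dilated and eroded bud, keeping pixels above 105% of the perinuclear cytoplasmic mean. Its raw mean, divided by that of the eroded interior without the nucleus, is my readout. Buds get averaged by embryo.

I am fixing metaphase now for the Mann–Whitney test, though I will show the full curves. Normal buds already destroy much of their Torso, so an earlier frame could miss the drop. Since this rests on sparse evidence, I will try other cutoffs and request gcl mutant and membrane-marker controls.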